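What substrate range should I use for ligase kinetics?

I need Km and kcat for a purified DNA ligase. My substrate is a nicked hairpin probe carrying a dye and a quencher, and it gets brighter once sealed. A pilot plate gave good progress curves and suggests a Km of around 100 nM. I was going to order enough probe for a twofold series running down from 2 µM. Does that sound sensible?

Put most of your wells between about 10 and 225 nM, even though that reaches only twice Km. A molecular beacon can stop reporting faithfully before the ligase saturates. Above roughly 300 nM, fluorescence may rise late, so apparent rates fall while ligation carries on normally. Fitting those points should pull both Km and Vmax down, and adding an inhibition term would give a spurious Ki.

That threshold rests on thin evidence, so locate yours. Run eight low concentrations in triplicate, plus diagnostic wells at 300, 600 and 1,200 nM. Inspect the traces and cut off safely below any lag or downturn. Before believing in inhibition, ligate a labelled, quencher-free substrate and check on a urea gel whether the amount of product also falls. High points that show no lag and agree with the gel can stay.

Divide the retained initial slopes by the difference between the sealed and nicked calibration slopes. Fit v = Vmax[S]/(Km + [S]), report kcat = Vmax/[E] as extrapolated, and explain any exclusions.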